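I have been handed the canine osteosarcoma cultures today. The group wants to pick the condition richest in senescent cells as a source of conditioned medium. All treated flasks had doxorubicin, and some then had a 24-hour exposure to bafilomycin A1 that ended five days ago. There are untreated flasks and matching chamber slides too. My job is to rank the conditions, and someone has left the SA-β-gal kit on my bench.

I cannot assume that five days has restored this lysosomal enzyme. Bafilomycin can suppress its staining for at least a week, so I might discard flasks full of senescent cells. I will rank by cells that are large, p21-positive and negative after 24 hours of EdU, taking thresholds from untreated slides. Propidium iodide and cell counts will give me the proportion and number above 4C as support.

The evidence is mostly from one human line, so I will record the stain separately. If it alone disappears in the bafilomycin flasks, I will suspect interference.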